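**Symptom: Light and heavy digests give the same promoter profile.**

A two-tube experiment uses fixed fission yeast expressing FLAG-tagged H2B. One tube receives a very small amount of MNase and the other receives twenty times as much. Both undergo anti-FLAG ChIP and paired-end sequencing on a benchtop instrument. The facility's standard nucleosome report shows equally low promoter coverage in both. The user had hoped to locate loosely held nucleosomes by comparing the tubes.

**Likely cause:** Fragile particles are reduced to sub-nucleosomal pieces even in the light tube, so neither tube shows a full-length peak. Widening the size window leaves these scarce pieces overwhelmed by intact nucleosomes.

**Remedy:** Two concentrations suffice when they are at least tenfold apart and one is very light. Recover the short inserts from the raw reads. In each tube, normalize fragments under 140 bp to a million fragments of that class, and do likewise for 140–200 bp.

Locate candidates in the light tube's short class. Keep those with five or more fragments that either miss ordinary nucleosomes or have at least fourfold more short than long signal. Score each as log2[(heavy + p)/(light + p)] / log2(20), using normalized short counts and setting p to the median of sample medians. After GC correction, strongly negative scores mark the fading expected of fragile particles.

**If few sites appear:** Check that light-tube short fragments × 170 / mappable genome size exceeds 1.3. Calls fall steeply near that depth, so sequence more before concluding that promoters are vacant.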